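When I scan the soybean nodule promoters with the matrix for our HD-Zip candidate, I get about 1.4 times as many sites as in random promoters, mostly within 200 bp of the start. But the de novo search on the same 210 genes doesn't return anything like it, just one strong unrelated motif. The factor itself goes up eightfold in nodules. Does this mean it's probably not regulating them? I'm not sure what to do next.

No, your candidate is still plausible. De novo searches often miss a short motif with only 1.4-fold enrichment, especially if the factor regulates just a subset of the 210 genes. A background built from your own promoters can also hide an AT-rich motif, because its sites look unsurprising in AT-rich DNA.

The bigger question is whether that enrichment is real. HD-Zip sites are AT-rich, as are soybean proximal promoters, so base composition or TATA boxes could explain both the excess and its position. Repeat the test on the proximal 200 to 300 bp against the same window from GC-matched, expressed genes that aren't induced in nodules. Count promoters with a site rather than total sites, keep one gene per duplicate pair, and run column-shuffled versions of the matrix. If those do equally well, composition is the likely explanation.

If the enrichment holds, prioritise genes whose sites are conserved in common bean or Medicago and whose expression tracks the factor's. Also run the strong motif through Tomtom against JASPAR plants, since it may belong to a major nodule regulator such as NIN, then mask it and search again. Search the proximal 200 bp with both a composition-matched background and one from all soybean promoters, and put candidates from either through the checks above. The switch may change little unless your set is more AT-rich than other soybean promoters, so compare their GC content first.

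Neither motif counts nor eightfold induction can settle regulation. I'd test three to five promoters in a dual-luciferase assay with the factor, comparing intact and mutated sites and remembering that some HD-Zips repress. Follow with knockdown or CRISPR in hairy roots, targeting the close paralogue too. If the enrichment disappears, DAP-seq is a good way to find targets directly.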